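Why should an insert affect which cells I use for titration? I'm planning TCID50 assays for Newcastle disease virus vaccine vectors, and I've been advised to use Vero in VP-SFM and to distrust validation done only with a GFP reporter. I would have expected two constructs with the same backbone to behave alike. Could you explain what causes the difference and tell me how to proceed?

The difference is established for a spike-expressing LaSota vector, but its cause is unsettled. That vector reads lower on HEK293 in DMEM than on Vero in VP-SFM. It mostly rounds isolated HEK293 cells, whereas it forms aggregates and disrupts Vero monolayers. The GFP vector damages both strongly and gives similar titers by day 7, which is why it hides the weakness.

One explanation is that subtly damaged wells get scored negative. Another is that the vector infects or spreads less well in the HEK293 setup, which better scoring would not fix. The roles of cells and medium have not been separated. Vero in VP-SFM is more sensitive under either explanation.

Seed 15,000 Vero cells per well in 100 µL VP-SFM with 4 mM GlutaMAX. The next day, replace with 100 µL of serially diluted virus in medium containing 1 µg/mL trypsin, and include uninfected controls. Incubate at 37 °C in 5% CO2, score on days 4 and 7, and calculate by Spearman–Kärber. Make this your default, and validate it with your actual vaccine construct.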